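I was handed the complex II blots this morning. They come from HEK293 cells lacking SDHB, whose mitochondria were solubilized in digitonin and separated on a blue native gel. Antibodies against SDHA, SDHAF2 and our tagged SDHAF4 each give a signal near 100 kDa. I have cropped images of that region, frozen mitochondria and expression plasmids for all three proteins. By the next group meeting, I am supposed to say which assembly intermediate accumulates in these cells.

My first instinct is to add the three masses, get roughly 100 kDa and call it a ternary complex. The flaw is that SDHAF4, at about 10 kDa, is disordered. It can make a complex run at 1.5 to 2 times its mass, and it can form its own oligomers, one of which lands near 100 kDa. The sum could fit perfectly while the real ternary complex sits outside my crop.

What I need most is to see where each candidate actually runs.

1. I will list free SDHA, SDHA–SDHAF2, SDHA–SDHAF4, the ternary complex, the free factors and their self-oligomers.
2. I will run dilutions of each purified protein on native and SDS gels. A native ladder that becomes one SDS band suggests self-association.
3. I will reconstitute the complexes, verify their contents and load them beside the extract. They must stay at 4 °C, since the ternary complex can shed SDHAF2 when left warm. These proteins are soluble, but a membrane protein standard would also need matched detergent and lipid, or spiking into extract.
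4. I will blot entire lanes for all three, compare cellular and purified ladders, and discount candidates whose standards run elsewhere.
5. I will compare knockout and rescue lines, measuring tagged SDHAF4 against natural levels. If its signal survives without SDHA, it probably does not represent an SDHA complex.
6. I will co-immunoprecipitate across those lines to see which band tracks binding.

If my SDHAF4-containing complexes run near 150 kDa, our band is probably SDHA–SDHAF2, perhaps with free SDHA, alongside separate SDHAF4 oligomers. I will draw contacts only where migration and binding agree, and mark the rest as inferred.

Labs disagree here, and some place all three complexes below 100 kDa, so I must check the positions on our gels. Even a match will not exclude extra partners, or show that the oligomers form at natural expression.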